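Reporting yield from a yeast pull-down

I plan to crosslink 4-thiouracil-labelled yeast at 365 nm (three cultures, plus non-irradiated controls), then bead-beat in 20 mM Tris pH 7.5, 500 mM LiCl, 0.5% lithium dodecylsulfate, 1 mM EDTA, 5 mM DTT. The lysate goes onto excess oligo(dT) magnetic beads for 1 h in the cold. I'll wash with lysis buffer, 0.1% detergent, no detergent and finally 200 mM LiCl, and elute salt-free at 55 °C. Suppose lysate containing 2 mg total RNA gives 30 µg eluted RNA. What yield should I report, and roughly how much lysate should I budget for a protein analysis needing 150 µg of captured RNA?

The straightforward calculation is 30 µg divided by 2,000 µg, which is a yield of 1.5% of input RNA, or 15 µg per mg. That is a sensible figure, because most yeast RNA is ribosomal or transfer RNA and only a few percent is polyadenylated. Collecting 150 µg would take five times as much lysate.

One might wonder whether the lithium dodecylsulfate weakens pairing between poly(A) tails and oligo(dT), making this an artificially poor recovery. For that to happen, it would have to interfere with the duplex as it does with a folded protein. However, dodecylsulfate unfolds proteins by binding their hydrophobic regions, and as an anion it has little affinity for negatively charged nucleic acids. Duplex stability here depends mainly on salt, temperature and paired length, and 500 mM LiCl in the cold strongly favours pairing. The lithium salt also stays soluble when chilled. The detergent actually helps by inactivating RNases and stripping away noncovalently bound proteins, while crosslinked proteins remain attached. Your last wash still contains enough salt to hold the hybrids, which are released when you remove the salt and warm the beads.

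The simple calculation therefore holds, and the buffer can stay as it is. **Report 30 µg of oligo(dT)-captured RNA from 2 mg of total RNA, a yield of 1.5% by mass.** Give the mean and spread across your three cultures, with the non-irradiated controls listed separately.

**Budget lysate containing about 10 mg of total RNA for each sample that needs 150 µg.** Preparing roughly 12 mg would leave a margin for handling losses. Scale the beads and buffer volumes in proportion so that the beads remain in excess, and process the same amount of each non-irradiated control.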